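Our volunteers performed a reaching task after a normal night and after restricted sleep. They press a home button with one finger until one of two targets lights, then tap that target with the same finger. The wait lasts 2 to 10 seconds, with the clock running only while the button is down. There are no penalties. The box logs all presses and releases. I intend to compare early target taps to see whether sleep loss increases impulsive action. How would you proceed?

Add a second main outcome: lifting the finger before the light and quickly replacing it without touching a target. An early tap records only an impulse carried all the way through. Tired volunteers might launch more reaches yet cancel most, leaving their tap counts almost unchanged.

Sort every early release by whether a return or a target tap follows. Before revealing sleep condition, use release durations to set limits that exclude switch bounce and long rests, checking video if available. Count repeated lifts within a trial. For each person and night, divide each event count by the number of trials, omitting repeats after errors.

Plot both rates against scheduled wait. Using a split chosen in advance, test sleep condition, short versus long wait, and their interaction, accounting for sex and repeated measures. Differences may emerge only when waiting is hard.

Report both rates alongside completed trials and reaction times. Support for this scoring comes from rats, where canceled responses are several times more frequent, so check that ratio in your volunteers. An independent movement measure would help assess general restlessness.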